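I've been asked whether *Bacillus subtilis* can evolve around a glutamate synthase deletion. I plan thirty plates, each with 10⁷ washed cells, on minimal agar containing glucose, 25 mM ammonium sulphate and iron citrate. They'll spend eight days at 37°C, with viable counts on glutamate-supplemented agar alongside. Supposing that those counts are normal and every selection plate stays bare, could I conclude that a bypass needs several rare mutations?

A dead inoculum would be anyone's first thought, but normal viable counts would exclude it.

What bothers me is resting a "never" on one concentration, inherited from a system that works well. Something less capable can register as zero there. Protein tagging by UltraID is like this: the biotin pulse used for cell lines can leave primary T cells blank, although a larger, longer dose works.

My ammonium level suits the native pathway. The alternative, aspartase running backwards, is less efficient and probably can't get a colony started on so little. I'd be mistaking a shortage of substrate for a shortage of mutants.

So I could conclude only that nothing grew at 25 mM. This strain gives suppressors readily with much more ammonium, especially with urea. Before any arithmetic about mutation frequencies, I'll divide my plates among the original recipe, 134 mM ammonium sulphate, added 74 mM urea, and both changes together, keeping the inoculum and incubation the same.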